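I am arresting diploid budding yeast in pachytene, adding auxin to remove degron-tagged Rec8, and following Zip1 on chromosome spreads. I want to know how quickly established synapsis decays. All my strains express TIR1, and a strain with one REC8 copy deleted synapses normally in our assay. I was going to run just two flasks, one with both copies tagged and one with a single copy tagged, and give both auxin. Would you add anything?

Split each culture at the arrest and use a solvent-only half as its negative control, confirming that Rec8 stays intact there. Count the auxin-treated heterozygote as a partial depletion. It loses Rec8 from completed axes, which never happens in your deletion heterozygote, so synapsis may decay and make your main effect look much smaller. Add an untagged TIR1 strain with auxin to test toxicity.

This concern comes from fly oocytes, and other groups' findings vary. Check it in yeast by comparing Zip1 loss between the two halves of your heterozygous culture.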